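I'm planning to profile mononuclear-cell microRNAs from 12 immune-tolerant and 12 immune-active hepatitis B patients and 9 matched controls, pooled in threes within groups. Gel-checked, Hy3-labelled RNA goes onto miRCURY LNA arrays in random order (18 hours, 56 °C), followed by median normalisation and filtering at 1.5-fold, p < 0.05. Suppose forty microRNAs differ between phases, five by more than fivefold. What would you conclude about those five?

I start with the cell, which is drawn, left waiting, spun through a gradient and washed before lysis. It may switch on stress transcripts, but most mature microRNAs turn over across many hours or days. With prompt, similar handling, I can't see that producing a fivefold gap between phases. What the cell experienced in the patient should survive.

Could chance produce the five? Screening a thousand or so probes could yield dozens of nominal hits, so I wouldn't trust all forty. But fivefold is 2.3 log2 units. With a rough between-pool standard deviation of 0.5, four pools per phase give a standard error near 0.35, putting these changes over six standard errors out. One unusual patient would lift only one pool and tend to fail the test. Random order protects against processing drift, and cross-hybridisation is more likely to blur which family member changed than to invent a group difference. The exception would be a spot near background in both phases, where ratios are unstable.

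I also consider which cells reached the tube. Active hepatitis can alter the mononuclear mixture. Modest shifts in major subsets won't give fivefold changes, although expansion of a rare activated population could.

I would conclude that the five are probably real differences in mononuclear-cell microRNA abundance between phases, provided the higher group is well above background. I'd expect RT-qPCR on individual samples to confirm the direction for most, perhaps with smaller ratios. The controls will show which phase departs from normal, but the data won't establish that these microRNAs drive the transition.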